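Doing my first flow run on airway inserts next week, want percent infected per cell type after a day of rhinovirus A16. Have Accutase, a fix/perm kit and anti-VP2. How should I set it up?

I'd stain for viability, VP2 and three lineage markers, and rehearse on a spare insert, since dissociation is the hardest part.

1. Include mock inserts and, ideally, heavily infected H1-HeLa cells as a positive control. Aim for three inserts per condition.
2. Wash off mucus with warm PBS. Add Accutase to both sides for 15 to 30 minutes at 37°C, pipetting gently every 10 minutes. Switch to TrypLE if sheets persist.
3. Collect into PBS with 2% serum and 2 mM EDTA, filter at 70 µm and spin at 300 g for five minutes.
4. Wash in plain PBS, add fixable viability dye, then stain CD271 for basal cells and CD66c for secretory cells.
5. Fix for 20 minutes, then stain VP2 and acetylated tubulin (ciliated cells) in perm buffer for 45 minutes. Titrate VP2 beforehand, starting near 1 µg/mL. Use direct conjugates or isotype-specific secondaries if your antibodies are all mouse.
6. Run single-stain and fluorescence-minus-one controls, and collect 50,000 live singlets with a generous scatter gate.

Set the VP2 gate on stained mock separately for each cell type, because autofluorescence differs. Expect a small positive fraction, often a few percent and mostly ciliated. Infected cells get shed, so spin down the first apical wash and stain those cells too.

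If many VP2-positive cells lack all three markers, check FOXJ1 on a fixed sister insert before calling them non-ciliated. Ciliated cells can lose apical tubulin staining yet keep FOXJ1 after rhinovirus C, though this isn't consistent and may not apply to A16 or flow.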